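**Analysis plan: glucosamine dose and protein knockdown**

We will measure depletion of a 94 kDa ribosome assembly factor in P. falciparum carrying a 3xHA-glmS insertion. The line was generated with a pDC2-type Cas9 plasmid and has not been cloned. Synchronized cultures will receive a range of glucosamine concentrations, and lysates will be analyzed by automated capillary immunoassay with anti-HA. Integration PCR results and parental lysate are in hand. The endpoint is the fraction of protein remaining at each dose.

Each capillary peak sums all HA-bearing proteins migrating at that position. These may include plasmid-encoded 3xHA-Cas9, which can survive brief selection and appears on blots near 168 kDa, sometimes with a presumed fragment near 95 kDa. An unresolved fragment would set a false floor on knockdown that parental lysate could not expose. Support for the fragment is limited, so we will establish its presence and position on our instrument.

Unless the plasmid map excludes HA-tagged Cas9, every run will include the parent and a stage-matched line whose only HA protein is the same Cas9, with and without glucosamine. That control must display full-length Cas9. Anti-Cas9, which may miss fragments, and plasmid PCR will provide supporting evidence.

Before the dose series, we will inspect complete traces for a peak absent from both controls and reduced by glucosamine. The endpoint will be that peak's loading-normalized area in treated cultures divided by its normalized area in untreated cultures. If it overlaps a Cas9-control peak, we will use a target-specific antibody or a verified Cas9-free clone.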